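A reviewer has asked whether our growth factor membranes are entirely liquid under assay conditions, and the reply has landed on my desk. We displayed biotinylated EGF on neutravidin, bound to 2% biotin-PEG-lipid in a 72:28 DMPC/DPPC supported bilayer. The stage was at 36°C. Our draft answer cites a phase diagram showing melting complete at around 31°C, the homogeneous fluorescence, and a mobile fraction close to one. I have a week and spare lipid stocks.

Would any of our three arguments change if there were small solid patches? The diagram would not, because it was drawn without protein, and attaching neutravidin seems capable of creating gel several degrees beyond the normal melting range. The pictures would not, because the patches can lie below optical resolution. The mobile fraction would not, as long as liquid runs continuously between them. I need new measurements.

On Monday I'll prepare vesicles of our formulation, flanking mixtures at 65, 80 and 90% DMPC, and DMPC alone as the fully melted benchmark. Every bilayer gets the same substrate, 2% anchor and 36°C, with comparable protein coverage confirmed from its fluorescence.

Tuesday is the day I cannot drop. I'll map 3 µm fields of our uncoated bilayer by atomic force microscopy at 36°C, introduce the assay dose of neutravidin into the liquid cell, and map them again about an hour later. Only that pairing shows whether coupling itself changes the surface.

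Wednesday goes to bleaching the tagged protein across the series, using short pulses on uniform circles. Recovered intensity gives R = (final − postbleach)/(prebleach − postbleach), while radius w and half-recovery time t give D = 0.224w²/t. Set against composition, these should reveal a flat, fluid region. Matching it would support our claim. Complete but repeatably slower recovery would suggest obstructed liquid, and declines in both quantities would indicate fragmenting liquid.

On Thursday I'll distinguish domains from protein aggregates by examining the coated benchmark and seeing whether heat erases the features reversibly. I can't borrow anyone's boundaries, since this effect rests on limited evidence, with topography and mobility obtained on different supports.

On Friday I'll write. Unless the new data support one phase, I'll say that EGF moves within continuous fluid that may hold gel nanodomains, and propose repeating any phase-sensitive assay well inside the flat region.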